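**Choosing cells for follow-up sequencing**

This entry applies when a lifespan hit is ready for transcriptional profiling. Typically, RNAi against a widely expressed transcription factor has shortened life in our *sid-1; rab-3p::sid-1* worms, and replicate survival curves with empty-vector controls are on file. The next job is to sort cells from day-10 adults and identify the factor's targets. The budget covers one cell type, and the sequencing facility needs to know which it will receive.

Establish where the knockdown acts before booking a neuronal sort. Transgenes driven by *rab-3* can turn on in the intestine from about adult day 5, so you could spend the budget on the wrong cells. A control without the transgene cannot expose this, since the transgene is the source.

1. Image a promoter reporter on adult days 1, 5 and 10, and later if possible, paying attention to the posterior gut. Include nontransgenic worms of the same age, because gut autofluorescence can mimic expression.
2. Feed the lifespan strain RNAi against *elt-2* (intestine), *bli-3* (hypodermis) and *unc-112* (muscle), alongside RNAi-competent and unrescued animals. Expression too faint to see can still support silencing.
3. Measure silencing of a fluorescent reporter inside and outside neurons in aged adults. This check matters most, because developmental phenotypes can miss a leak that starts late.
4. Put the unrescued mutant through the same assays, and confirm that the target RNAi leaves its lifespan unchanged. Some intestinal silencing can persist without *sid-1*.
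5. Knock down the factor directly in the intestine, using an *rde-1* mutant rescued with *nhx-2p::rde-1*, and verify the knockdown. A similar loss of lifespan means the gut could explain your hit, although neurons may contribute. No loss strengthens the case for neurons.
6. Sort neurons if silencing stays confined to them across the relevant ages, or if independent evidence excludes other tissues. If intestinal knockdown reproduces the effect, the intestine is the better-supported choice. Otherwise, postpone sequencing and record the site as transgene-expressing cells, possibly including the aging gut.

The evidence for this leak comes from few lines, and it has not been shown to cause a lifespan effect. However, intestinal knockdown of some genes can shorten life by roughly a tenth to a fifth, so it could plausibly account for a whole hit of that size. These checks show whether your strain is affected.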